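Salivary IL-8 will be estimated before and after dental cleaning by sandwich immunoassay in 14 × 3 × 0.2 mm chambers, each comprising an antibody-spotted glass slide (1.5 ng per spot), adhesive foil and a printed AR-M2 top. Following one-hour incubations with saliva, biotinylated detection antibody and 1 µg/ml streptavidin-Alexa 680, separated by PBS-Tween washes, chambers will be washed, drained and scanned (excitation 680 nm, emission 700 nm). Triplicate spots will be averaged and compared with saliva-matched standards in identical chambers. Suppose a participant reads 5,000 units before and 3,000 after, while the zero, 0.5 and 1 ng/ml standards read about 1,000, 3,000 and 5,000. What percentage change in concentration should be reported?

Let's start with the curve. Subtracting the zero leaves 2,000 units at 0.5 ng/ml and 4,000 at 1 ng/ml, so the response is linear, and our participant goes from 1 to 0.5 ng/ml.

If that proved wrong despite good standards, where would we look? The printed top might fluoresce or adsorb protein, but the standards sit in identical chambers and share those effects. To shift our result by ten percentage points, the after chamber would need about 400 units of unshared background. That is 40% of the whole blank, and such variation is unlikely at these far-red wavelengths and should show around the spots. Depletion of IL-8 from the 8.4 µl chamber is likewise shared by the standards.

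We might also ask whether the matching saliva contains its own IL-8, making our zero a false one. An unaccounted 0.25 ng/ml would turn a 50% fall into 40%. That would matter with untreated pooled saliva, but we have no reason to doubt the assigned concentrations, provided the matrix was depleted or corrected for as usual.

We should report a 50% decrease, from about 1 to 0.5 ng/ml. The 40% fall in raw signal understates it because it includes background.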